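Metabolite screening aims to find natural molecules that mimic a drug. Picking those that rise most in treated cells can miss the active one, whose level may drop, possibly because cells release it into the surrounding medium.

Import testing asks whether a protein reaches an organelle. A tagged protein can ferry RNA into plant peroxisomes efficiently while remaining scarce there, possibly because it is soon removed. Both cases suggest that a low level need not mean a low supply.

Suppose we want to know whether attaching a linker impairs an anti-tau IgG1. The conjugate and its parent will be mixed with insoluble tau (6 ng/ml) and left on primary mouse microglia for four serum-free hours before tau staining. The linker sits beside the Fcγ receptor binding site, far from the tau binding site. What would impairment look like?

Once more, contents are standing in for throughput, although a change in removal alone can shift them.

| Case | Measured pool | Suspected exit |
|---|---|---|
| Screening | Cellular metabolite | Secretion |
| Import | Peroxisomal protein | Breakdown or export |
| Microglia | Cellular tau | Lysosomal digestion |

A linker that hinders receptor binding should brighten the cells, and could be mistaken for an improvement. Intact IgG1 can lower staining to about 0.3–0.7 of control, while losing Fcγ receptor engagement gives about 2, probably because complexes keep entering but are cleared badly.

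Compare both antibodies at 0.01–10 µg/ml in three preparations, dividing tau spot area per viable cell by matched isotype. Include an effectorless D265A variant as the impaired reference, and treat a shift from the parent towards its brighter signal as lost function.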